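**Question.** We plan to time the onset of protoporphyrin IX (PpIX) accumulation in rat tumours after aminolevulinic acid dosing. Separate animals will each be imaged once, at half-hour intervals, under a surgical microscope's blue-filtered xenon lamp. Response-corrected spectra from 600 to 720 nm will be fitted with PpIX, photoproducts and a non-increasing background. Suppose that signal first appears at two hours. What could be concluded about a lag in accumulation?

**Model answer.** Cumulative bleaching might seem the obvious threat, but each animal is imaged only once. More important is that one part of the model is prescribed without being tested. When the prescription is wrong, the fit bends its other quantities to make up the difference. Scoring a rodent's satiety as waiting time per gram does this: it assumes zero baseline wait, so small meals tend to get credit for a delay that would have occurred anyway.

Here the prescription is that the background never increases. White light passing the excitation filter reflects off tissue, rises with wavelength and can dominate autofluorescence, even after response correction. Forcing that background flat or downward widens the uncertainty and probably underestimates weak PpIX. The earliest signals are the most vulnerable, so part of the apparent lag could come from the analysis.

Each pixel should be fitted with b₀ + b₁(λ − 660)/60, allowing b₁ either sign while fluorophore amplitudes stay nonnegative. Residuals from undosed animals should show no systematic structure, and adding known PpIX signals to their spectra would estimate any bias. Detection then requires an amplitude above that pixel's 99.99% confidence half-width. The first time that passes marks when PpIX becomes detectable, although accumulation may start earlier.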